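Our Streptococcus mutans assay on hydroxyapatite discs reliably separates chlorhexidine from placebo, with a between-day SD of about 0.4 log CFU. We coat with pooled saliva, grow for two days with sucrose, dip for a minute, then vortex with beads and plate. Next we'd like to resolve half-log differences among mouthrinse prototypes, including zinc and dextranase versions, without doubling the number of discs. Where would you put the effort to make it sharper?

I'd put the effort into blocking by day. Run every prototype, placebo and chlorhexidine in each run, randomise disc positions, and analyse log CFU with day as a block, so shared daily shifts cancel. Favour more days with two or three discs per arm, and use one frozen saliva pool and standardised inocula.

First split your existing variance into day, treatment-by-day and disc components. If the SD of the daily treatment difference is 0.3 log, five or six runs give about 80% power for one half-log comparison. At 0.4, allow seven or eight. Choose your main comparisons beforehand.

Next, tighten recovery. Sucrose-grown S. mutans clumps, and dextranase may raise CFU by loosening aggregates, masking killing. Add brief sonication on ice, choosing the shortest time at which counts plateau, and check dispersal microscopically. Plate the neutralised dip and rinses in a pilot to distinguish removal from killing.

Time dips exactly, ideally with a lid that holds all the discs, and validate the neutraliser for each formulation, since lecithin and polysorbate won't reliably quench zinc.

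Zinc mainly inhibits metabolism and regrowth, so one dip may show little immediate kill. If prototypes still bunch together, dip twice daily during growth and measure spent-medium pH or lactate, which costs no extra discs.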